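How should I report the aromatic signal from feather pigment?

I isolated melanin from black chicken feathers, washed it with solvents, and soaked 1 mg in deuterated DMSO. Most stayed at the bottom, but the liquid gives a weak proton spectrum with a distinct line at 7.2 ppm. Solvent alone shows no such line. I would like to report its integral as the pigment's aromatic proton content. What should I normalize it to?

Reporting that integral now could credit the melanin with protons from something merely clinging to it. When little pigment dissolves, readily soluble traces become conspicuous, and a solvent control misses them because they arrive with the solid. In neuromelanin, which is only about 5% soluble, a 7.2 ppm line washes out on repeated extraction. Feather pigment may behave differently, so test yours.

Recover the solid and stir it very slowly in 0.7 mL of fresh DMSO-d6 for 48 hours, without sonicating. Centrifuge and measure the clear liquid with WATERGATE water suppression, starting from about 8,000 scans at 400 MHz. Continue until you have three or four successive extracts of that one solid, all recorded with the same settings. Also run water-suppressed DOSY, trying a 200 ms diffusion time, 2 ms gradients and 32 gradient strengths.

Drop the line from your assignments if it disappears while others persist, and doubt it if it diffuses faster than the persistent signals. Even a surviving line cannot measure melanin content, because the proton-poor melanic material is effectively invisible here.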